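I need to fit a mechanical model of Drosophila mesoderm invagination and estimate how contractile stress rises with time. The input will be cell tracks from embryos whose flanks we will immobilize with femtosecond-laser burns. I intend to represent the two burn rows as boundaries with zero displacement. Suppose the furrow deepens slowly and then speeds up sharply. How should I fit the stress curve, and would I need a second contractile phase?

Most people would fix the boundaries for the whole movie and let rising stress explain the acceleration. That fit would turn a lost anchor into extra contractility. In fly gastrulae, burns placed 2–5 μm beneath the tissue surface restrain it for a while and then detach, allowing more normal movement. Burns at the epithelium's contact with the vitelline membrane can stay put throughout invagination. This is know-how from doing the experiment, rather than a systematic depth comparison.

Here is my plan.

1. Cauterize at that contact before furrow formation, correcting focus along the curve of each row.
2. Image at intervals of 15–20 s through invagination.
3. Build kymographs across the bright burns. Note when a burn starts moving or neighbouring ectoderm rips away, since either breaks your boundary condition.
4. Set a cutoff for each embryo from its own movie, because there is no dependable release time.

Fit the stress curve to frames before that cutoff, and consider a second phase only for acceleration that occurs with both boundaries intact.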